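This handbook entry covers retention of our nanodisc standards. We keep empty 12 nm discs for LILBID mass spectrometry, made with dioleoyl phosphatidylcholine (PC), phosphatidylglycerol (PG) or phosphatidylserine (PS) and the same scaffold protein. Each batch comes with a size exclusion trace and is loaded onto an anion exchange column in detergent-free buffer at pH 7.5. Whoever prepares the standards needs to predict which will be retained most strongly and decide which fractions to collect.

The natural first move is to rank the discs by headgroup charge, putting PG and PS above PC. That is correct here. Charge misleads when predicting how many lipids remain on scaffold monomers after laser disruption, where these three dioleoyl lipids come out about equal. On the column, however, the discs are intact, and their exposed headgroups face a positively charged resin. Use the normal procedure.

1. Equilibrate the column and samples in the same low-salt buffer, such as 20 mM Tris with 25 mM sodium chloride at pH 7.5. Excess salt competes with the discs for the resin.
2. Load a small portion of each batch separately and save the flow-through. PC discs may still bind, because the scaffold itself carries a net negative charge.
3. Wash until the absorbance at 280 nm returns to baseline, so that unbound material stays out of the collected fractions.
4. Run a linear gradient to 1 M sodium chloride over 20 column volumes. Keep the flow rate the same for every batch so that the runs can be compared.
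5. Record the conductivity at each peak. Expect PC discs first and the anionic discs later, since each PG or PS adds about one negative charge. Determine the order of PG and PS from the traces, because net charge alone does not distinguish them.
6. Collect across each peak and check for scaffold on a gel. Compare recovery with the amount loaded, because highly charged discs can bind very tightly. If recovery is acceptable, process the rest.
7. Pass the pooled fractions through a size exclusion column in 50 mM ammonium acetate near pH 7. This confirms that the discs are still homogeneous and removes salt before mass spectrometry.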